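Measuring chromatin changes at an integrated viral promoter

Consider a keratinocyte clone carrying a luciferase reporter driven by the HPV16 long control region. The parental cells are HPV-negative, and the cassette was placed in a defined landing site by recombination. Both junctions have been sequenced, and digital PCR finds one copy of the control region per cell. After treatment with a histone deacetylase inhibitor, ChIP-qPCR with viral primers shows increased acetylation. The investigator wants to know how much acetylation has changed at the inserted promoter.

Viral primers report on every matching template in a cell, so their interpretation depends on how many templates exist. In carcinoma lines with amplified HPV, some copies may alternate with host DNA at the mapped site while others form an undetected head-to-tail array. Neither a lone breakpoint pair nor matching viral and flanking amplification excludes this. Such lines require fiber-FISH and a Southern blot with a single-cutting enzyme before their copies are allotted to a site.

The reporter clone contains one measured copy, anchored by sequenced junctions, in an otherwise HPV-negative background. The primers therefore have only one place to report on, and the standard analysis is correct.

Calculate percent input as 100 × 2^(adjusted input Ct − ChIP Ct), first adjusting the input Ct to represent all the starting chromatin. Divide the treated value by the vehicle value for each biological replicate, and inspect the IgG and host-region controls. Report the resulting ratio, with its uncertainty, as the change in acetylation at the inserted promoter.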